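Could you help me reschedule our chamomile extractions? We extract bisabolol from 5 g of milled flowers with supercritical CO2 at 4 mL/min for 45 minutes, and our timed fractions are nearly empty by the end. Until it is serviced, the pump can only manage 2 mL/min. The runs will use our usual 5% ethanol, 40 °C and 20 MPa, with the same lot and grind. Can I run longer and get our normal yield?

Yes, run for 90 minutes.

Extra time becomes a doubtful remedy when the fluid is made a weaker solvent, for example by cutting the ethanol percentage. Yield may then level off lower, or it may slowly catch up. The evidence is mixed, so that change calls for measuring the new condition's own curve. Your ethanol percentage, temperature and pressure are unchanged, however. The same flowers meet the same fluid, so you can keep your existing plateau and simply match the solvent delivered per gram.

1. Calculate the present solvent-to-feed ratio as flow × time / plant mass, which is 4 × 45 / 5 = 36 mL/g.
2. Solve for the new duration, which is 36 × 5 / 2 = 90 minutes.
3. Halve the modifier flow along with the CO2 flow to hold 5% ethanol.
4. Confirm the first batch with your routine assay.

If diffusion out of the particles limits the rate, you may finish somewhat sooner, because each millilitre now spends longer in the bed.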